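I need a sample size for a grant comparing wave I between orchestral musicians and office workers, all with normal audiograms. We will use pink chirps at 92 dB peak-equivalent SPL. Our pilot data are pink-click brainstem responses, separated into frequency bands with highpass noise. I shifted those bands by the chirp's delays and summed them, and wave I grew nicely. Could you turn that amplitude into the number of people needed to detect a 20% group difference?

A sample size based on that amplitude would probably leave you underpowered. Your sum preserves each band's size, but a loud chirp shrinks the basal responses on which wave I depends, probably by staggering their on- and off-frequency drive. Pink spectra worsen this, costing up to about a third in the highest band without extra percentage gain apically. Budget provisionally for no wave-I benefit.

Next, pilot white and pink chirps against clicks matched in spectrum and energy, at 92 dB. Record in quiet and with matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract successive responses, align within bands, and integrate absolute amplitude over roughly 2–5 ms. Calculate 100 × (chirp − click)/click and look for basal negatives. White should benefit more, but the evidence is slim enough to need this check.

Then use your chosen stimulus's measured broadband mean and between-person standard deviation. For 80% power at two-sided 5% significance, you need about 16 × [SD/(0.2 × mean)]² people per group.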